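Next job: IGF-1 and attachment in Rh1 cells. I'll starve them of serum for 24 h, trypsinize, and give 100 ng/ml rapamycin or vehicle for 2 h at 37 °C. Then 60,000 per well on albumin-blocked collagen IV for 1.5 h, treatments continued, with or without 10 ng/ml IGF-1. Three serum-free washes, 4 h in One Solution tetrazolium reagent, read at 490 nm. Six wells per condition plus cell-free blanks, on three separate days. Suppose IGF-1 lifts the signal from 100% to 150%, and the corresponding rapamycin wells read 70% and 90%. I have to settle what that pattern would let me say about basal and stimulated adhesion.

Our signal is attached cells multiplied by dye reduction per cell, so could rapamycin simply be killing them? We would need to lose 30 to 40% within 3.5 hours before washing, or 7.5 hours including development. Rapamycin can cause apoptosis in serum-starved cells, but that generally builds over a day or more, so it is unlikely to explain this drop.

Could metabolism per cell shift instead? A few hours allows little change in cell number or mass, and IGF-1 is washed out before development. We might roughly allow 10 to 15%, which would alter the effect sizes without producing a 50% rise.

Could the reagent saturate? All 60,000 cells for four hours might approach the limit, but only a fraction stays attached. Compression would also mainly shrink the highest reading, understating the IGF-1 response in vehicle. A cell dilution series and parallel unwashed wells would size these effects.

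We can reasonably say that rapamycin lowers basal adhesion by about 30% and adhesion with IGF-1 by about 40%. The IGF-1 increment falls from 50 points to 20, or from 1.5-fold to about 1.3-fold. Provided that difference holds across days, both basal and stimulated adhesion are rapamycin-sensitive, with stimulation blunted but not abolished.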